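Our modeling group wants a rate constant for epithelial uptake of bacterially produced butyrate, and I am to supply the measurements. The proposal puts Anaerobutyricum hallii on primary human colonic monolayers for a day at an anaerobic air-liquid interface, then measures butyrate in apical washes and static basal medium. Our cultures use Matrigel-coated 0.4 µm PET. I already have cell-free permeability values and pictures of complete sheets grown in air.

Any rate I fit assumes a continuous living barrier. These inserts are unlikely to keep one through anaerobic coculture, however good they look beforehand. Butyrate would leak through bare patches, and the model would call that transport.

Moving to 8 µm PET only helps if I add a collagen film, because otherwise the sheet never closes. My preparation starts with plasma (5 minutes), 5% aminopropyltriethoxysilane (one hour), washing, 1% glutaraldehyde (30 minutes), and air-drying. Next I mold 200 µL of neutralized 1 mg/mL collagen I into a 12 mm disc on the membrane, allowing 30 minutes at 37 °C. At least 5 hours at 40 °C reduces it to a film. Rinsing, mounting on oxygen-impermeable inserts, ethanol disinfection, a PBS rinse, and 1% Matrigel finish the support.

I must remeasure cell-free permeability for the model, but lower values would be no reason to reject the film. Since the method has had little validation, I will first check whole-membrane coverage after full coculture on old and new supports, and fit only intact wells.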